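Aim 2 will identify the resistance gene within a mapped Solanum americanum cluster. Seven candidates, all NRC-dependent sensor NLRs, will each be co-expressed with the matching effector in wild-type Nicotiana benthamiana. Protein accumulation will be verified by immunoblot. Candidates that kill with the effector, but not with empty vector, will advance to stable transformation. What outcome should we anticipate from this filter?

Poor expression is the obvious way to miss a candidate, and your immunoblots cover it. My reservation is that each gene will be judged while coupled to machinery from a different plant. Such hybrid pathways can signal spontaneously, and the blame then falls on the newcomer, although the fault lies in the combination.

Here, a candidate that clashes with the host's NRC helpers would kill its empty-vector spot and be rejected. You might get one clean winner, but you could also eliminate the true gene and finish with none.

Even genuine resistance alleles can activate N. benthamiana's NRCs without an effector, and a milder promoter is no dependable cure. Please retest any candidate that kills alone in nrc2/3/4 plants. If the death disappears, look for an S. americanum helper that is silent with that candidate and functional with a known pair. It must be one that the candidate can signal through, so add back the host NRCs singly and begin with the donor counterpart of one that restores death, bearing in mind that donor helpers can also give effector-independent death. Apply your filter only after co-delivering candidate and chosen helper into the knockout, with and without effector.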